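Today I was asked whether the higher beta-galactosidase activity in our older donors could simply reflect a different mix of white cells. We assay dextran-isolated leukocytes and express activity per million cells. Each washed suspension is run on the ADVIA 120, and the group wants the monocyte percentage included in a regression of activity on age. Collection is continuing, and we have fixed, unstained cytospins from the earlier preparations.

Monocytes have several times the lysosomal activity of lymphocytes, so this covariate matters. But the ADVIA's version includes neutrophils that released myeloperoxidase during isolation and slipped into the monocyte gate. I would partly be adjusting for handling.

I will keep the unaffected baso-channel total as my activity denominator and discard the suspension differentials. I will stain and count the stored cytospins, and use lineage-marker flow cytometry on new preparations for better monocyte precision. Those fractions go into the regression, with their source recorded and the slide counts treated as less precise.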